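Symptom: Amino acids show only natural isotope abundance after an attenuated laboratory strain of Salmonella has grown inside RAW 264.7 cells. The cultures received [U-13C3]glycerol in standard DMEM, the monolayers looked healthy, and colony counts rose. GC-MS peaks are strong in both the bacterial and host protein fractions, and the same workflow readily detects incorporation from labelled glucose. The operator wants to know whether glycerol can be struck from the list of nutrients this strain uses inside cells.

Likely cause: Two blank fractions suggest that the tracer never arrived, so the run is uninformative about bacterial glycerol use. Glycerol must cross the host cell, and the glucose in DMEM may hinder its uptake. In Listeria-infected J774A.1 macrophages, as little as 2.5 mM glucose can abolish labelling while cultures thrive. Success with labelled glucose does not establish glycerol delivery.

Remedy: Expand the cells with glucose as usual. At infection, wash them into glucose-free medium containing 20 mM [U-13C3]glycerol and 2 mM glutamine, and exclude glucose from every later change. Harvest at about six hours, protecting the host through brevity instead of a glucose supplement. Check viability and bacterial counts against a glucose-fed infection, then analyse both protein fractions, correcting for natural abundance.

Verification: Evidence for this interference comes from one mixture in one cell line, so pilot your system with and without glucose. Bacterial enrichment clearly above the host's suggests direct use, which a mutant unable to catabolise glycerol can confirm. It does not quantify use in standard DMEM.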